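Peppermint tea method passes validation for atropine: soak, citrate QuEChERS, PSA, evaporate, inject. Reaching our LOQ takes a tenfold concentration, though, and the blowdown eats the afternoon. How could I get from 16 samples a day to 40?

I'd first try skipping the soak and shaking for 30 minutes in acetonitrile alone. Water can markedly lower the signal, probably because protonated atropine stays in the aqueous layer, and corrected recoveries hide this. Compare raw areas both ways at equal acetonitrile volumes to see how much concentration you still need. Spikes may extract more easily, so also check naturally contaminated tea against an acidified aqueous methanol extraction.

Then try to drop the blowdown by injecting more. Dilute the cleaned extract with four volumes of aqueous 0.1% formic acid so atropine focuses on the column. Without an extraction gain, matching your present load takes fifty times the volume, so 1 µL becomes 50 µL. That is practical if you now inject 1 to 2 µL or have sensitivity to spare, but otherwise needs a trap column.

If the volume is too large, switch to extraction in dilute acid and mixed-mode cation exchange SPE on a 24-port manifold. Wash with water and methanol, then elute with about 5% ammonia in methanol. The cleaner extract may need less concentration, but evaporate or acidify promptly because atropine hydrolyzes in base. Either extraction change needs revalidation.

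The smallest change is to evaporate less. Taking 1 mL to 100 µL in an insert vial gives the same factor as 5 mL to 500 µL, and a 48-position nitrogen evaporator at 40 °C should dry the batch in roughly half an hour. I'd choose this if you currently dry several milliliters or want minimal revalidation.

Whichever you choose, add atropine-d3 before extraction, weigh samples the day before, and stagger two batches of twenty. Check recovery, suppression and ion ratios with six peppermint spikes at the LOQ before switching.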